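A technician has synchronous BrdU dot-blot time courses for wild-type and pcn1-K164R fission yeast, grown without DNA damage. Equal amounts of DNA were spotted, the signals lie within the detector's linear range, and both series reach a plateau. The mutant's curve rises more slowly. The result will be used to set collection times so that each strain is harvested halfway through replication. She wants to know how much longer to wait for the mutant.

Each newly copied stretch of DNA adds label, so the background-corrected signal is S(t) = kG(t), where G is the fraction replicated and k reflects labelling and detection. At completion G = 1, making the plateau equal to k. Therefore G(t) = S(t)/S(final).

A delay between these strains can be written as D = M + P, where M comes from lost modification and P from the substitution impairing PCNA itself. Trouble arises when D is reported as M. For bulk progression P probably dominates, since deleting the ubiquitin ligase Rad18 leaves it nearly normal. That deletion has subtler effects on late regions, loaded PCNA and single-stranded gaps. Separating the terms requires ligase mutants.

The technician, however, is setting a harvest time. She needs D itself, however it divides, so the ordinary two-strain comparison is right. She should interpolate the time at which each curve crosses G = 0.5 and subtract the wild-type time from the mutant time. Reports on this allele vary between labs, so she should confirm the interval in a repeat culture.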